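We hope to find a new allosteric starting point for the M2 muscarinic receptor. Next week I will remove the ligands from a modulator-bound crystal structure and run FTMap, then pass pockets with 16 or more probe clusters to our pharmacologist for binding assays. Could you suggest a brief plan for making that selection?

Select by top-three rank in either FTMap or FTSite, and stop requiring 16. That soluble-protein cutoff loses real GPCR pockets, including M2's, and genuine sites can have just ten or so clusters.

Run both programs on the seven-helix domain. Alongside their leading three, include pockets promoted to the top three by adding together hot spots within 5 Å, a step helpful for some known sites though unproven for new ones. Leave out the acetylcholine pocket and lipid sites. Give your pharmacologist all the others to test, low scorers included.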